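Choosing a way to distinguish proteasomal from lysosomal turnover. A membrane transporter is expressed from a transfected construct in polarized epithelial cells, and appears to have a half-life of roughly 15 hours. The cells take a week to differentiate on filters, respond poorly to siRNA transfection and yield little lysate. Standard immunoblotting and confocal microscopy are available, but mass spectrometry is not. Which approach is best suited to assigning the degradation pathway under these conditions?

I would use a surface biotinylation chase on the filters, with lysosomal and proteasomal inhibitors in parallel, and support it with confocal imaging. It follows existing protein without cycloheximide, which would be toxic over a 15-hour half-life, and needs no knockdown. Lysosomal turnover is the likelier route for a transporter that reaches the surface.

Use a stable line if possible, since transient expression fades during differentiation. Label the appropriate side with 0.5 to 1 mg/mL sulfo-NHS-LC-biotin for 30 minutes on ice, quench with glycine and return the filters to warm medium. Compare these arms:

- DMSO alone, sampled at 0, 4, 8, 16 and 24 hours, gives the baseline decay.
- Bafilomycin A1 at 50 to 100 nM blocks lysosomal acidification. Leupeptin at 100 µM with E-64d at 10 µg/mL is a gentler confirmation.
- Bortezomib at 50 to 100 nM inhibits the proteasome more selectively than MG132, which also inhibits cathepsins.

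Harvest the inhibitor arms at 8 and 16 hours, using at least three independent experiments because the difference will be twofold at most. Lyse each 24 mm filter in about 200 µL, capture on streptavidin beads and load the entire eluate, which makes the most of scarce lysate. Elute in SDS buffer at the highest temperature the transporter tolerates, since many aggregate on boiling. If recovery is poor, use cleavable sulfo-NHS-SS-biotin and elute with DTT at 37 °C.

Monitor transepithelial resistance, and confirm drug activity by blotting the unbound fraction for LC3-II and ubiquitin. Rescue by lysosomal inhibitors, together with accumulation in LAMP1-positive compartments, makes a strong case. Partial rescue by bortezomib needs caution, because depleting free ubiquitin also impairs lysosomal sorting.

Biotinylation misses protein destroyed at the ER, so also blot total lysate for an immature form that accumulates with bortezomib. If the transporter labels poorly or is mainly intracellular, a HaloTag or SNAP-tag pulse-chase is the better choice, at the cost of recloning.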